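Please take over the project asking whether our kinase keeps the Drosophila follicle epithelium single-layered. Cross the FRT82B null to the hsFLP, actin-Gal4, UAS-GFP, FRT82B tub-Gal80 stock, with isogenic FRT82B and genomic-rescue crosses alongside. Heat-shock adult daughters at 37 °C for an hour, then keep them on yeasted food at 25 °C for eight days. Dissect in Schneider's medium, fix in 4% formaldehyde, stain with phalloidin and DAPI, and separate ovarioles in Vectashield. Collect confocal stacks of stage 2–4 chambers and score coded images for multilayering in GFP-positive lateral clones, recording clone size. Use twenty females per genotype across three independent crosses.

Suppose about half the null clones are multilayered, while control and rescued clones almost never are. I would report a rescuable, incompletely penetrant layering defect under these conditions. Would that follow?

The first thing to work out is how old these clones are, because leftover kinase could make a fully penetrant defect look partial. Follicle cells take roughly three to four days to travel from the stem cell to stages 2–4, and well-fed females keep that conveyor moving. By day eight, clones induced directly in passing follicle cells should have left these stages, so we are essentially scoring descendants of recombined stem cells.

Could those descendants still hold useful protein? If we allow roughly one stem cell division a day, followed by several faster divisions in the daughters, we get around eight or more doublings since recombination. That leaves under one percent of the original kinase even without degradation, so carryover is an unlikely explanation for the normal half. The same dilution removes Gal80, giving GFP ample time to appear. Positive marking also means that damaged cells which lose fluorescence will not be mistaken for mutant clones.

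Next we consider geometry. These chambers are only a few tens of micrometres across, so a glancing optical section can make one curved layer look like two. However, confocal sections of roughly a micrometre resolve nuclei several micrometres wide, and the stacks let us follow cell outlines. Scoring lateral clones avoids the poles, where stalk and polar cells complicate the picture. Sectioning or mounting artefacts should also affect control and rescued clones, which almost never score positive.

Clone size could still matter, since a small patch may stay in line where a larger one piles up, and severely affected cells might be lost. Either would shift the percentage, but size is recorded and the claim is restricted to these conditions. A second mutation on the same chromosome arm would become homozygous too, but genomic rescue argues strongly against that being the cause.

I am fairly confident that the risk of a misleading result is small. We can report a rescuable, incompletely penetrant layering defect under these conditions, as proposed.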